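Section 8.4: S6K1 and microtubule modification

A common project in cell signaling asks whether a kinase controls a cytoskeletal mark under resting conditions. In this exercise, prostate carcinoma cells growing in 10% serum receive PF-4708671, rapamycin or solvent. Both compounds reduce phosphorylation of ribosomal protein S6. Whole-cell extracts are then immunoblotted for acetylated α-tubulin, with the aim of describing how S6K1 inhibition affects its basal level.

Analyze the compounds separately, since they leave S6K1 in different states. Rapamycin, like nutrient stress, reduces both activity and Thr389 phosphorylation. PF-4708671 reduces activity but increases Thr389 phosphorylation. Dephosphorylated, cytoplasmic S6K1 is thought to sustain tubulin acetylation, so PF-4708671 may disable even a non-catalytic function. Basal acetylation is expected to decrease, as it does after S6K1 depletion. This expectation does not apply to rapamycin.

1. Tabulate S6K1 abundance, activity, phosphorylation and location for each treatment.
2. Titrate PF-4708671 over three hours, and sample several times at 10 µM. Include solvent and stress controls.
3. Detect phospho-Thr389, phospho-S6, acetylated tubulin and the three corresponding total proteins.
4. Normalize each modification to its total, then divide by the solvent value.
5. Confirm inhibition from phospho-S6. Look for a Thr389 value above one and an acetylation value progressively below one.

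Support for the drug effect is narrow, and no standard magnitude exists. Before assigning a mechanism, check specificity in S6K1-deficient cells and compare rescue with catalytic and phosphorylation-site mutants.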